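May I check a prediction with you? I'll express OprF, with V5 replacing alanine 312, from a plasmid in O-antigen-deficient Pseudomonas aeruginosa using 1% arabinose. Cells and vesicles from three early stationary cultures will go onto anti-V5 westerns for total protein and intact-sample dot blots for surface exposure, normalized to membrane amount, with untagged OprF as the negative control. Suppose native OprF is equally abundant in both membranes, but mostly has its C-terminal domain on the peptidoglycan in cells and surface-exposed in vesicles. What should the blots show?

The obvious reading is that the westerns should look alike and the dot blots should differ. Denaturation exposes V5 wherever it was, whereas an antibody applied to intact material only reaches tags on the outside. Residue 312 is in the C-terminal domain, so it should be hidden in cells and accessible on vesicles, with no O-antigen chains to screen it.

What could undo that is the tagged protein behaving differently from native OprF. Could it fail to reach the outer membrane? Export depends on the N-terminal signal peptide, and insertion depends on the N-terminal barrel. A tag of about 14 residues near the far end of a separate domain leaves both intact, so a delivery failure seems unlikely. Substantial trapping inside the cell would also tend to show up as a strong cell western with a weak vesicle band.

Anchoring is the more plausible casualty, since the tag sits in the domain that binds peptidoglycan. But a domain that lets go of the wall is still in the periplasm, behind an outer membrane that antibodies can't cross. Weaker binding might shift how much tagged protein enters vesicles, but to erase the exposure difference, the tag would have to send the domain across the membrane in cells or prevent its exposure in vesicles. Nothing here points to either.

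So I think the straightforward prediction holds. For equal membrane amounts, the westerns should show similar V5 bands in cells and vesicles, at roughly 35 to 40 kDa, and untagged OprF should give only background on both kinds of blot. Across the three cultures, intact vesicles should give strong dots, while intact cells give weak ones, near or somewhat above the untagged control.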